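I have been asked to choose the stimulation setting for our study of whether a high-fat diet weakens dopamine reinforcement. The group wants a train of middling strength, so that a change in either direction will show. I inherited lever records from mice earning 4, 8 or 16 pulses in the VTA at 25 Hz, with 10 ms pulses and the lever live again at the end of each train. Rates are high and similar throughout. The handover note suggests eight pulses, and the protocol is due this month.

I should compare the trains again with a 1 s lockout after offset before choosing any of them. These similar rates may only tell me how fast the mice can move. If so, the diet could weaken reinforcement considerably without changing pressing, and we would wrongly report no effect. A brief gap should expose which trains can keep a mouse working.

I will begin from stable responding with any training cue removed. Each session gets one train length and five 10-minute blocks, with lockouts of 0, 1, 3, 10 and 0 s. If pressing returns in the fifth, fatigue is unlikely. Presses during trains and during lockouts will earn nothing and go into separate columns.

Rates need time to adjust, so I will use only the second half of each block. I will square-root those counts and test train length by lockout within animals. Counting trains earned would just give me another cap.

Could availability mislead me? Using D = (pulses − 1)/frequency + pulse width, my trains last 0.13, 0.29 and 0.61 s. Five minutes allows about 300/(D + lockout), or roughly 265, 233 and 186 trains at 1 s. Short trains are more available, so that cannot account for their drawing fewer presses. I must also see whether any lead for 16 pulses remains after removing presses during stimulation.

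I cannot assume that 1 s suits our rig, since the evidence is narrow and other labs get different results. A 3 s wait can suppress mice on every train, yet rats can manage 20 s intervals. I will go a little longer if nothing drops, and shorter if everything does. I will pilot ratios of 5–10 as well, remembering that their support comes from frequency comparisons in rats, and that a workload mice accept for pellets can end their pressing for light.

Then I will recommend whichever train and schedule hold pressing clearly between floor and ceiling. That may be eight pulses, but these records cannot establish it.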